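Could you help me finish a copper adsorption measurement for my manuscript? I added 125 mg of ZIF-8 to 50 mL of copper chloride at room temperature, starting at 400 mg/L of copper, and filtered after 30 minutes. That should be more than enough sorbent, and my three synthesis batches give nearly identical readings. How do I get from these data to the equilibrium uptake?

You need later readings first. ZIF-8 can bind copper quickly, then let some go, probably as its framework collapses. Spare sorbent and matching batches do not exclude this, and your equilibrium value could be about 20–25% lower. Other groups' results are mixed, so see whether yours rebounds. Repeat the run, sampling at 5 and 10 minutes, every 10–15 minutes until two hours, and at 6 and 24 hours. When successive late concentrations agree, put their mean C, in mg/L, into q = (400 − C) × 0.050/0.125 to obtain mg/g. Label your existing result with its contact time.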